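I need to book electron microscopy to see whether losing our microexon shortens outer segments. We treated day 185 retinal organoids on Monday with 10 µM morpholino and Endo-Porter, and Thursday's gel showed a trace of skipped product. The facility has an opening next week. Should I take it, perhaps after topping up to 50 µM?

Book for week four or later, and stay at 10 µM. Skipping can accumulate slowly in this tissue, so next week's images could miss a real effect, while 50 µM risks injuring the cells. Redose weekly, treating control-oligo organoids identically. That may remove the exon from over half the transcripts within a month, against around a third without redosing. Those estimates are provisional, so track 100 × skipped / (skipped + full-length) in spare organoids each week. If it remains too low, postpone fixation and keep dosing before trying anything stronger.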